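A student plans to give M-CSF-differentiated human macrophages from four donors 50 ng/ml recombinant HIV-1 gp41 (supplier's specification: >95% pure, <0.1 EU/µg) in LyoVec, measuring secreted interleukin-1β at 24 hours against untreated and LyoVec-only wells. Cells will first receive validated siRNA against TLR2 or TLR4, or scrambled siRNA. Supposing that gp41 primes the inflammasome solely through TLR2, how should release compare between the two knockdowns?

Release of interleukin-1β generally requires priming, which supplies pro-interleukin-1β, followed by inflammasome activation, which processes it. If gp41 primes solely through TLR2, removing that receptor should limit the precursor available, whereas removing TLR4 should leave it intact.

Endotoxin in the recombinant protein could upset this prediction by priming through TLR4 in parallel. At 50 ng/ml, however, a specification of less than 0.1 EU/µg corresponds to less than 0.005 EU/ml, or roughly 0.5 pg/ml of lipopolysaccharide. Appreciable priming of macrophages usually takes roughly tens of picograms per millilitre or more, so the preparation would have to exceed its specification many times over. LyoVec could carry some endotoxin into the cytosol, but this trace is also far below the amounts normally used to activate caspase-4. Contamination of the medium or vehicle sufficient to cause release would show in the untreated and LyoVec-only wells. Endotoxin is therefore unlikely to alter the comparison.

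A second consideration is that siRNA leaves some receptor behind, and the remaining TLR2 could sustain signalling. With validated reagents, this should affect the size of the decrease without erasing the difference between knockdowns. Any general stimulation caused by transfection is shared by the scrambled control.

Provided gp41 in LyoVec gives measurable release in the scrambled cells, TLR2 knockdown should yield clearly less interleukin-1β than TLR4 knockdown. Within each donor, release after TLR4 knockdown should stay close to the scrambled value, while release after TLR2 knockdown should fall towards the LyoVec-only baseline, probably without quite reaching it.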